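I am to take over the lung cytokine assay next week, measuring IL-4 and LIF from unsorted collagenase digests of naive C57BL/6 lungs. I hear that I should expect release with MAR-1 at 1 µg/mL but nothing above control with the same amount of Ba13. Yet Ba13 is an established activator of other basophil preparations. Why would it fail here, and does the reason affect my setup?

The cause is unknown. I am tempted to blame digestion for damaging its target, CD200R3, but that is only a possibility, as are an inadequate dose and a poor lot. Lung basophils do express Cd200r3 RNA. Still, RNA from other preparations cannot tell me whether the protein sits on my digested cells. I would have to confirm Ba13 binding before describing the receptor as unresponsive.

Fortunately, I can choose a stimulus without a mechanism. Since labs disagree on this result, I should see it for myself. I'll share my first digest among MAR-1 at 1 µg/mL, Ba13 at that dose and a higher one, and isotypes to match, then read IL-4 and LIF. Success at either Ba13 dose would make it usable. Silence from both antibodies would send me to basophil counts, viability and the ELISA.

Overnight incubation is out, because by 24 hours background has climbed and LIF no longer stands above it. I'll build the assay around MAR-1, which targets FcεRIα, and harvest at 3 hours.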